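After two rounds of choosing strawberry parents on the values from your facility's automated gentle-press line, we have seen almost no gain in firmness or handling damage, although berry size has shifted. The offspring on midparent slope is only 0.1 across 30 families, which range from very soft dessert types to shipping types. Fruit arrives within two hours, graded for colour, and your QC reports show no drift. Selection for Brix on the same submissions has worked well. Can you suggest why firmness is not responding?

The likeliest explanation is that our gentle-press reading is a poor measure of skin and flesh firmness in your material and partly reflects berry size. A light press depends on curvature, contact area and turgor as well as tissue strength, so selecting on it can shift size while leaving handling damage unchanged. Scoring skin and flesh separately by hand can capture much more of the genetic variation. Our QC shows only that the instrument is stable. Such diverse families should have ample genetic variation, and the Brix response argues against pedigree or labelling errors.

The quickest check is to regress the existing readings on berry weight or diameter, then recalculate the offspring on midparent slope from the adjusted values. If it rises clearly, size correction may rescue the data. If not, the press is probably missing tissue strength or, less likely, is swamped by how each berry lies. Running 30 berries through three times, repositioning each time, will show whether fixed orientation and more fruit would help.

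Before choosing parents again, send about 20 genotypes spanning soft to shipping types, with 25 berries each. Have all weighed and pressed, then half punctured with a 3 mm flat probe at 1 mm/s to 5 mm depth. Give the rest a standard shake in punnets and score damage after 24 to 48 hours. On another 15 fresh berries each, spread over several picks, have trained assessors score skin (thumb rub) and flesh (gentle squeeze) on nine-point scales, adjusting for assessor and picking date.

Select on whichever measures are heritable and best predict damage at equal size. I expect that to be the two hand scores, possibly alongside puncture, in which case retest your candidate parents, including earlier rejects you still hold. Keep the press secondary unless it matches their heritability and predictive ability in your families.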